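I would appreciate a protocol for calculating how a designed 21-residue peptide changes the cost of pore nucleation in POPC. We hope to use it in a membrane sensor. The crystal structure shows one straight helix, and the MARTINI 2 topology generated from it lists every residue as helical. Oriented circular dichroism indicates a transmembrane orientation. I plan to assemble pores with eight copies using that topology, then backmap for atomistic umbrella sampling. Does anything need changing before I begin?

Your topology can be used as it stands. A crystal-derived assignment needs overriding when it puts a hinge into a peptide that really spans the membrane, since long-lived U shapes can then raise the calculated cost. Yours is already helical throughout, so go ahead.

1. Set up the coordinate ξ, which measures the smoothed fraction of slices in a membrane-crossing cylinder that contain water or phosphates. Make the slices 0.2 nm thick in MARTINI and 0.1 nm thick atomistically. Choose their number so that each flat, bare bilayer reads about 0.2.
2. Let the eight peptides adsorb on a single leaflet. Drive ξ to 0.7 over 50 ns with a force constant of 30,000 kJ/mol, and maintain it for 5 µs. Should the defect remain unlined, begin again with the target raised by 0.025.
3. Increase ξ to 1 by roughly 0.1 at a time, spending 500 ns at each value.
4. Take windows at intervals of 0.05 through 0.7, and 0.025 thereafter. Give each 500 ns of equilibration, then backmap it.
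5. Simulate each atomistic window for about 50 ns, restrained at 5,000 kJ/mol through 0.7 and 10,000 kJ/mol above it. Remove the opening 10 ns and obtain the profile by weighted histogram analysis.
6. Carry out the entire preparation for three replicas and for POPC alone. The difference in nucleation cost with and without peptides is the effect you want.

As routine checks, inspect the conformations of pore-lining peptides on either side of backmapping, confirm that their tilts level off, and see whether the profile flattens where lining starts. An unchanging curve does not by itself establish equilibrium. The protocol has a small evidence base and mixed outcomes in other hands, so compare the simulated orientations with your spectra before relying on the numbers.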